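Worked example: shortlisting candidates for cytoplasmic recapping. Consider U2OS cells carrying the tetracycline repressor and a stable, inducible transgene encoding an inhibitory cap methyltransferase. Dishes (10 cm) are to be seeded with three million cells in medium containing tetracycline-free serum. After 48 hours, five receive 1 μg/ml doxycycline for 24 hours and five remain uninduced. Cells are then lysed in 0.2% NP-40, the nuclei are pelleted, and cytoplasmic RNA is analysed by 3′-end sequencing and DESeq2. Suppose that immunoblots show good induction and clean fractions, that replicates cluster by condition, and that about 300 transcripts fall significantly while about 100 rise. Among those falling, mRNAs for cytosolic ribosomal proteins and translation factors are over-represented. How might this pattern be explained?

The likeliest explanation is that some of the falling transcripts depend on cytoplasmic recapping to maintain their levels, with 5′ terminal oligopyrimidine (TOP) mRNAs prominent among them. The roughly 300 decreases form a reasonable shortlist.

Recapping adds a guanosine to an uncapped 5′ end, which must then be methylated. The inhibitor interferes with that last step, leaving caps that bind eIF4E poorly and are removed by cap surveillance enzymes. Targets should therefore decline, consistent with the excess of decreases. Most mRNAs for cytosolic ribosomal proteins, and many for translation factors, carry a TOP motif, which accounts for their appearing as a group.

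Could doxycycline itself be responsible, since only the induced dishes received it? It can slow mitochondrial translation, but 1 μg/ml for one day is a mild exposure, and any response should mainly involve metabolic and stress genes. Even if it dampened mTOR signalling, that would chiefly reduce the translation of TOP mRNAs, which are generally stored intact when repressed. The drug might contribute a few hits, but it is an unlikely source of this coordinated fall.

The 100 or so increases are most simply read as secondary responses. Some decreases will also be indirect, as is expected in a shortlist. Rank the falling transcripts by effect size and adjusted P value, and take the strongest TOP mRNAs forward for direct analysis of their 5′ ends.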